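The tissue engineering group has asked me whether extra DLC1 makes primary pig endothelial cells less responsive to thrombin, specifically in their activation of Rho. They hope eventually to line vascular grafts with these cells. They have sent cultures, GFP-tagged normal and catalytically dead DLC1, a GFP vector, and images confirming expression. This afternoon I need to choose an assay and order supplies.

A rhotekin pull-down kit is the obvious purchase, but a negative result would leave me stuck. Endothelial DLC1 can shut down Rho activation at the basal membrane while total RhoA-GTP climbs normally. G-LISA probably shares that weakness, although I lack a direct comparison.

I will order dT-2xrGBD, which travels to endogenous active Rho, and introduce it at low levels alongside each construct. With cells on fibronectin-coated glass, total internal reflection fluorescence imaging will let me see recruitment to the bottom surface alone. I need one frame every 10 seconds, covering 3 minutes before thrombin and 12 afterward. After subtracting background, I will scale each cell's mean footprint signal to its prestimulus average and compare groups at 2 minutes.

If both controls climb and normal DLC1 stays flat across at least three independent experiments, I can report inhibition. An inert membrane marker will help exclude cell lifting, and a companion pull-down will tell me whether the effect is local. I do not know its size in pig cells, so I will run a pilot first.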